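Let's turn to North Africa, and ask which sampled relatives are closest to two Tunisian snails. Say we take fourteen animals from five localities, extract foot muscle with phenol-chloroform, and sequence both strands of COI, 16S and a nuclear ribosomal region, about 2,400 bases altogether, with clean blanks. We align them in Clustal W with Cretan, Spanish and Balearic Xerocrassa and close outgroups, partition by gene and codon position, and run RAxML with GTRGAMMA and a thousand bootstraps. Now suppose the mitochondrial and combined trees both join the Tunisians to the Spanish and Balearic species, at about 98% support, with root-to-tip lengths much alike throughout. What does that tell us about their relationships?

One concern is that the grouping reflects the tree-building method, since bootstraps measure consistency under a model and can support a systematic error. The usual cause would be attraction between long branches, or a strong shared bias in base composition. Here, similar root-to-tip lengths, close outgroups and a partitioned model allowing rate variation leave little room for the first, and the second is unlikely to be large among such close relatives. Another reasonable method would probably recover the same group.

A second concern is that the two trees are not independent. COI and 16S are inherited together and probably supply most of the variable sites in the combined alignment. Introgression or retained ancestral variation could make their history differ from that of the species. However, overturning a split between regional groups of such poorly dispersing animals would require ancient mitochondrial capture or very closely spaced divergences, and nothing described suggests either.

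The Tunisian snails are therefore best read as more closely related to the sampled Spanish and Balearic Xerocrassa than to the Cretan ones, with strong, mainly mitochondrial support. This places them in a western Mediterranean group, although it does not establish when or how they reached Tunisia, or exclude closer unsampled relatives.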